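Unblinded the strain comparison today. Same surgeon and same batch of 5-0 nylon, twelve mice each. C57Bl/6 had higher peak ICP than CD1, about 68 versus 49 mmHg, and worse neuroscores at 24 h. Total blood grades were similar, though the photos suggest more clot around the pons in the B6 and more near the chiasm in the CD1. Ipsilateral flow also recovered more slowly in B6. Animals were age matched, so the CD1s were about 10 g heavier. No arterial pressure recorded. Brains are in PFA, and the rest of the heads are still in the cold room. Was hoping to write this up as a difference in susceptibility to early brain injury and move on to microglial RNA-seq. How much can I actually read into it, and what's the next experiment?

You can say that the same procedure produced a different hemorrhage and worse outcome in B6, but not yet that their brains are more susceptible. Higher ICP and clot around the pons could explain the neuroscores, and RNA-seq would inherit that confound.

My best bet is that the filament perforated in different places. In B6 the ICA bends sharply just inside the skull, and the filament probably tends to exit there, while the straighter CD1 artery may let it reach the bifurcation more often. That would fit your clot pattern, though the site varies within strains and its effect on outcome is unknown. B6 also often have poor posterior communicating arteries, which could slow flow recovery, and vessel size and arterial pressure may have differed.

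I'd proceed in this order:

1. Get the heads into fixative today. Examine the skull bases and brains for the rupture site, from carotid canal to ACA, since a proximal tear may stay with the skull. The hole is tiny, so also perforate a few freshly euthanized mice per strain and dissect with your 5-0 in place. Measure ICA diameter and score the posterior communicating arteries where intact.
2. Have someone regrade the photos by region, blind to strain. Plot neuroscore against peak ICP and pontine clot, accounting for deaths. With twelve per group, this is only suggestive.
3. Give both strains a standardized prechiasmatic blood injection, with shams, recording ICP, arterial pressure and flow. Pilot the volume and rate to match the perfusion pressure drop.

If B6 still do worse after a matched insult, susceptibility becomes credible and the RNA-seq is worthwhile. If the gap disappears, you have a useful paper on strain effects in the perforation model. Should you need to keep perforation, add weight-matched groups and verify every rupture site.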